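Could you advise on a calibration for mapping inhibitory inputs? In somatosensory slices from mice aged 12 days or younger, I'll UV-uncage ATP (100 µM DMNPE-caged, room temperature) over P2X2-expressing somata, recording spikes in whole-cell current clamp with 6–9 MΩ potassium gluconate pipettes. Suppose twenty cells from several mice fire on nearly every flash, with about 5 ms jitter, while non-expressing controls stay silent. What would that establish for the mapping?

Your calibration borrows from glutamate uncaging, where spiking is often checked in cell-attached mode, and from whole-cell methods that work best on larger, mature neurons. It assumes that the patched cell behaves like the intact cells you will stimulate during mapping. Young interneurons are small and have high input resistance, so dialysis and seal leak could shift their resting potential and spike timing.

To mislead you, though, patching would have to turn an ineffective stimulus into a reliable one, or shift latency by a good part of your detection window. P2X2 is gated directly by extracellular ATP and needs no soluble messenger that could wash out. Its current should be large relative to the threshold current of these cells, and potassium gluconate in fairly fine pipettes preserves firing reasonably well. Near-certain firing across twenty cells suggests a comfortable margin. I would expect shifts of roughly a few milliseconds, which matter little for a window tens of milliseconds or more wide. A few cell-attached recordings would confirm this, but I would not expect a different conclusion.

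The method also assumes that the tissue is otherwise unresponsive, although cortex has native purinergic receptors. Your silent controls address that directly, showing that neither the flash nor the released ATP fires those non-expressing cells at this dose.

You would therefore have established that somatic uncaging fires P2X2-expressing cells reliably and selectively, with timing good enough to map inhibitory inputs at these ages and settings. Set the IPSC window from the measured spike latencies and their spread, adding a few milliseconds for conduction and transmission. The 5 ms jitter is too broad to prove monosynaptic connections by latency alone, and somatic flashes do not measure spatial resolution, so step the spot away from some of the same cells to find how far from the soma it still evokes spikes.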